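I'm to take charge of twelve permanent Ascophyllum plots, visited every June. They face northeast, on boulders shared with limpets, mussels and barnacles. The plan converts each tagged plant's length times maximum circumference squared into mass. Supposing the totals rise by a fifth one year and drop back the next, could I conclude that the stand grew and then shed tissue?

I would be treating a bundle's outer size as though it held one material. Any such reading runs high when something else adds to it. A fluorescent probe for the lipid phosphatidylserine, for instance, lights up yeast vesicles that have none, for unknown reasons.

My extra signal would be mussels lodged in the canopy. Settlement varies yearly, so their arrival and departure could mimic the whole cycle. I couldn't claim growth or loss.

Nor can I pick them out, since separating shoots bound by byssus threads breaks them. I'll use length times the circumference 2–3 cm above the holdfast, calibrated on about 200 outside plants, cleaned and weighed. It fits less well than maximum girth, but I can repeat it in a heavy mussel year.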